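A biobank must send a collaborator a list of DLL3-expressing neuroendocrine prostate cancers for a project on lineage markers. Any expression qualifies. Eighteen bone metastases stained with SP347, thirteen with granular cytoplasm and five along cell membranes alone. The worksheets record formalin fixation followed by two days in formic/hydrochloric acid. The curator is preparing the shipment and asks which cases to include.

Five cases have membrane staining alone after two days in strong acid. Observed staining is surviving true signal plus anything processing added. This treatment can both weaken genuine granular cytoplasmic signal and make negative cells membrane-positive, although the evidence comes only from cell lines. Bare outlines could therefore come from either an expressing or a nonexpressing tumour, so even an "any expression" rule cannot admit them. Ship the thirteen. Hold the five as "indeterminate, possible decalcification artefact" until undecalcified or validated, gently decalcified tumour, ideally from the same lesion, settles their status.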